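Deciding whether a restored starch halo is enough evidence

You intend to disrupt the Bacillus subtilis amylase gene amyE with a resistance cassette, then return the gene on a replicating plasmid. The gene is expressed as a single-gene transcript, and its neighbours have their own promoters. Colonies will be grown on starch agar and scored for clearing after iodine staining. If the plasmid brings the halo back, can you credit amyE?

**When rescue can mislead.** Trouble arises when an insertion also silences later genes in an operon. A plasmid bearing just the disrupted gene can then restore a downstream protein too, as happens with Cel48F in a cipC mutant of Clostridium cellulolyticum. Such mutants need their downstream proteins checked by immunoblot after complementation.

**What applies here.** The amyE message carries no other gene. The cassette cuts off no operon partner, so the plasmid has none to bring back. The standard controls are sufficient.

**Procedure.**

1. Verify the insertion and the cloned gene.
2. Spot equal amounts of wild type, mutant, empty-vector mutant and complemented mutant on starch agar, keeping the plasmids under selection.
3. Incubate the plates together, flood them with iodine, and measure clearing beyond each colony's edge.

**Reading the plates.** If the complemented strain gives no halo, check that it retains and expresses the plasmid. If it clears the starch while the mutant and vector control do not, assign the activity to amyE and move on.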